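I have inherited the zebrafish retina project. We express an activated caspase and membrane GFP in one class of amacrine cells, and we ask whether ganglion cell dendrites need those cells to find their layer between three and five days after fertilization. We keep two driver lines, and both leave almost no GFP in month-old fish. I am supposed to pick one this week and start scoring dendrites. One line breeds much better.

Breeding is a tempting tiebreaker, but I don't yet know that the lines are tied. By one month, a slow driver has had time to catch up. On day four, its targets might still be alive, or their remnants might still offer contact cues.

With Hid in fly pupae, about half the membrane signal can linger two days after onset despite nearly complete adult loss. That estimate has a narrow basis, and fish may clear cells much faster, so I need my own measurements.

I will establish when each driver starts, then image both lines on days three, four and five beside siblings carrying GFP without caspase. At a fixed region and depth, each retina gives R = mean GFP / mean neuropil counterstain. Loss on each day is 1 − mean R(ablated) / mean R(same-day controls).

I will take the line that leaves the least signal across those days while preserving retinal layers and inputs. If neither removes most of it in time, normal dendrites won't tell me that amacrine cells are dispensable.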